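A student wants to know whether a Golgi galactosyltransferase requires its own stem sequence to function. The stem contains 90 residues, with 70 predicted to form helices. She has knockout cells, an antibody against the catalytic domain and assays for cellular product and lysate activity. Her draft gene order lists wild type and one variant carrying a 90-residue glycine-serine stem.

Question 1. Why would low activity in her variant be inconclusive?

Answer. She would have changed geometry along with sequence. Each residue contributes roughly 1.5 Å in a helix but up to 3.5 Å in a flexible chain. Her linker could fail simply by being too long.

Question 2. What should her order contain?

Answer. She needs a minimal linker of perhaps 4 residues, the 90-residue version and, most importantly, one at 50–60% of the native count. The estimate (1.5 × 70 helical residues ÷ 3.5) + 20 nonhelical residues suggests 50. Evidence for this starting point is thin, so she should assay all three beside wild type, normalizing lysate activity to enzyme abundance.

Question 3. Suppose only the intermediate fully restores activity and cellular product. What follows?

Answer. The native sequence is unnecessary for activity under her conditions. The best replacement settles this, because success without the sequence shows it is dispensable, whereas failure has many possible causes. Whether the stem supports stability or assembly remains a separate question.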